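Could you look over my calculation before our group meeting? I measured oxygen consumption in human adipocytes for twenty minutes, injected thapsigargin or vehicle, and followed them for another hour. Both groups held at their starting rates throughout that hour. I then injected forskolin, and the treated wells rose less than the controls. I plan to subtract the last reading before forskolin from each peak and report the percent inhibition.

Compare the readings before and after thapsigargin first, since they decide whether your subtraction is safe. When the drug raises resting respiration, subtracting that higher level makes the response look inhibited even if the peak is untouched. Your rates stayed where they started, so either baseline gives the same answer.

Go ahead as planned. Average the forskolin increments within each group and report 100 × (1 − treated increment / vehicle increment), with the full traces alongside. The smaller rise reflects lower stimulated respiration, which makes SERCA dependence plausible once you have excluded toxicity.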